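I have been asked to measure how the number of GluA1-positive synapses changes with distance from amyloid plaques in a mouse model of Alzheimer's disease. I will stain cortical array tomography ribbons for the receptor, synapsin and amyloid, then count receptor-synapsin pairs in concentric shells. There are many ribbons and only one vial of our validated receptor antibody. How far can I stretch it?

I should dilute only as far as detected synapses per volume hold steady. In mouse cortical arrays, some validated glutamate receptor antibodies lose about half to seven-eighths of their detections over a hundredfold dilution, although the share of puncta beside a presynaptic marker barely changes. Good colocalization therefore cannot reassure me.

I will stain plaque-free cortex at our working dilution, 5-fold weaker and 25-fold weaker, with no-primary and shifted-synapsin controls. Unless further dilution lifts that share by over about 15 points, every ribbon gets the weakest dilution that keeps the density and clearly beats both controls.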